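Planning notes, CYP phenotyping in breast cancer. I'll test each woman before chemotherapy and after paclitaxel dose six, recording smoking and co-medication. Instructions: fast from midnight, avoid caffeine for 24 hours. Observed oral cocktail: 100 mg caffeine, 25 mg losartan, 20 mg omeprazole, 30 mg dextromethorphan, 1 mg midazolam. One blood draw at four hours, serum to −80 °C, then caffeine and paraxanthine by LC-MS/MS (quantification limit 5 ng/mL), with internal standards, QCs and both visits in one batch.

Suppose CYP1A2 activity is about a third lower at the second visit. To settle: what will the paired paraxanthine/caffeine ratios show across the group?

Without background caffeine, the four-hour ratio should fall roughly in proportion to CYP1A2 activity. The other probes should barely disturb this: omeprazole can induce CYP1A2, but one 20 mg dose has too little effect within four hours. Freezing preserves both analytes, and internal standards cover extraction losses.

The abstinence step matters more. It lowers dietary caffeine but leaves a residue rich in paraxanthine, indistinguishable from that produced by the test dose. Because CYP1A2 clears both compounds, this residue grows when activity falls, so pairing cannot cancel it.

As a rough calculation, with a five-hour caffeine half-life, the dose gives 0.55 mg/L paraxanthine and 1.4 mg/L caffeine, a ratio of 0.39. With a third less activity, these become 0.46 and 1.7, giving 0.27. Several daily coffees, stopped 28 hours before sampling, might add 0.13 mg/L paraxanthine and 0.08 mg/L caffeine at the first visit, but 0.45 and 0.35 at the second. The measured ratios would then be about 0.45 and 0.44, erasing the difference despite full compliance.

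The group will therefore probably show a fall substantially smaller than a third, possibly no clear change. Women who consume little caffeine should show the true decline, while habitual consumers may show flat or rising ratios, with changed coffee habits during chemotherapy adding scatter. Abstinence should be extended to about 72 hours, with a predose sample at each visit to measure carryover. Alternatively, isotope-labelled caffeine, distinct in mass from the internal standards, would separate dose from diet.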